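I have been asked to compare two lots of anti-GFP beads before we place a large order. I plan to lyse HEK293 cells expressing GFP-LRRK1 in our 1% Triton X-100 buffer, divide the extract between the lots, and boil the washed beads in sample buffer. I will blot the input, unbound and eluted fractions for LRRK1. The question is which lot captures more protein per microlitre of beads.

If I simply glanced at two saturated eluate bands, I could call the lots equal when one binds much more. I need a dilution series to keep the signals linear, and enough lysate that some LRRK1 remains unbound with either lot.

Does the buffer need changing? I remember that GFP-LRRK1 pulled down from these cells in Triton has reduced kinase activity, and I would use 0.3% CHAPS if the beads were headed for a reaction with Rab7A. Mine will be boiled, and the only measurement is the amount of protein. Recovery is similar in the two detergents, and the blot detects LRRK1 regardless of how active it was. Switching would gain me nothing.

I will give equal packed volumes of beads equal portions of one lysate, in replicate, with identical binding times and washes. Then I will run the fractions together and calculate eluted LRRK1 relative to input, allowing for the proportion loaded. I am keeping the Triton buffer and will recommend whichever lot consistently captures more.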